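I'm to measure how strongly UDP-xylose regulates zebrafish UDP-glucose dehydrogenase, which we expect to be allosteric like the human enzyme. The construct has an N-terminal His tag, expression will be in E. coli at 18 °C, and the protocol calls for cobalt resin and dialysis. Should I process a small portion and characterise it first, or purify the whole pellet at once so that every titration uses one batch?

One batch appeals to me. But I'll be adding a metabolite to a protein that was folded among metabolites. If it has already met an equivalent, my baseline includes part of the response and I'll underrate the regulation. I'm reminded of germ-free mosquito larvae, where a heavy bacterial inoculum makes a useful bacterial pathway look dispensable, probably because the cells bring finished nutrients with them.

My unplanned supplier would be the expression host. Human enzyme from E. coli carries UDP-4-keto-xylose, an inhibitor that outlasts dialysis and gel filtration, produces a lag and inflates apparent Km values. For the fish enzyme that is only a suspicion, but I'd hate to commit the whole pellet and then mistake contamination for a species difference.

So, small portion first. I'll boil some concentrated, imidazole-free protein for a minute, spin it, and scan the supernatant for nucleotide near 262 nm. If there is some, I'll try the wash that strips the human enzyme on the column: 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, no glycerol, until the 260 nm peak passes. I'll scale up once I've confirmed that this protein stays active after pH 9.2 and that a repeat scan shows the nucleotide gone.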